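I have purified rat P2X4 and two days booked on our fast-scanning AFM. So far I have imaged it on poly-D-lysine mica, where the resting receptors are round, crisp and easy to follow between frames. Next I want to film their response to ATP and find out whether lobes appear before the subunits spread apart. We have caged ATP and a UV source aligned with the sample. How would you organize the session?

Change the surface first. Polylysine keeps P2X4 still, but a response that otherwise takes seconds can need minutes and millimolar ATP on it. Attach the receptors weakly, accept some wandering, and recover detail by averaging.

1. Cleave fresh mica and leave it uncoated. Cover it with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature to weaken electrostatic attachment.
2. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium, which can suppress the spreading you want to see.
3. Adsorb the receptor for about 30 minutes and rinse gently. Adjust dilution and rinsing to leave at least ten separated particles per field.
4. Add 200 µM caged ATP in imaging buffer, protected from light. Calibrate photolysis, since its yield sets the actual dose.
5. Record a baseline at two frames per second, then uncage while scanning. Go faster only if noise allows.
6. Locate the particles in every frame, align their orientations, and average about ten at each time after the flash.

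Run UV without caged ATP, and confirm that washing out ATP reverses the change. Inspect individual particles and unsymmetrized averages, because imposing threefold symmetry or picking only lobed particles can exaggerate the response. Lobes from one receptor should travel together.

Expect most receptors, but not all, to respond. If they take minutes, suspect attachment before adding more ATP. Compare with receptors in a supported bilayer, which is also your fallback if particles detach.

The evidence does not cleanly separate the coating's effect from those of pH and ATP delivery, or establish what KCl itself contributes. You could use your second day to compare surfaces with identical buffer and uncaging. Describe your result as lobe separation, since that alone does not prove pore dilation.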